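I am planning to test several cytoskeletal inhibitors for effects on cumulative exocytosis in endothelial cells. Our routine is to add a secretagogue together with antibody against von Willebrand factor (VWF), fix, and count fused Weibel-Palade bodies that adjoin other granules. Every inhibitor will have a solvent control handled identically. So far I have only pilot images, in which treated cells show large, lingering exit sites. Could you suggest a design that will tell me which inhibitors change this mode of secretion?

Give every inhibitor and its solvent an additional pair of dishes stimulated without antibody. Identical handling does not remove the antibody's influence, because it traps VWF and can matter far more when a drug also slows release. Retained cargo probably holds up clathrin-mediated membrane recovery, leaving the granule able to accept further fusions.

Lingering sites are not evidence of cumulative exocytosis. With cytochalasin alone, granules remain open for minutes and the cumulative fraction stays about the same. It climbs steeply when antibody is there too.

After fixation, mark external VWF in all dishes with antibody and 10 nm gold, omitting permeabilisation. Use serial sections to calculate the proportion of fused granules in clear membrane contact with another. Rank inhibitors by their difference from solvent in the antibody-free dishes. The amount by which that difference grows with antibody measures the interaction.

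An inhibitor that works without antibody has its own effect, possibly on release or retrieval. This behaviour is known mainly from phorbol ester stimulation, so run all four conditions for whichever secretagogue you choose.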